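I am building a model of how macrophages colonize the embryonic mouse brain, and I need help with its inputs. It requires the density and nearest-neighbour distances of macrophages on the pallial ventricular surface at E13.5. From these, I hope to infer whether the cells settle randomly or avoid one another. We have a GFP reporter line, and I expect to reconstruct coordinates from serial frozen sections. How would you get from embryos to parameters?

Your parameters depend most on whether the cells are still where they were in life. Frozen sections of E13.5 pallium mounted on slides miss many surface macrophages and misplace others. Missing cells inflate the distances: for a random pattern of density d, the mean nearest-neighbour distance is 1/(2√d). Bare tissue stained in suspension is also unsuitable, because its nearly empty regions could pass for biological clustering.

Collect coordinates this way, which keeps density and position near those of the living embryo.

1. Give whole embryos an overnight fixation in 4% paraformaldehyde at 4°C.
2. Cast the hemisphere in 1% agarose and cut 500 µm slices by vibratome.
3. Move each slice, with its surrounding gel, onto a coverslip carrying 1 mm corner pillars. Gently top up with 1% agarose and add a second coverslip.
4. Once it is solid, remove the coverslips. Count native GFP cells in marked fields of a few slices.
5. Stain in the gel with antibodies to CD206 (1:300), GFP (1:1000) and ZO-1 (1:500) overnight at 4°C, then with secondaries (1:1000).
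6. Acquire confocal stacks and recount the marked fields. Limit analysis to depths where you can see good labelling, since fading signal would create false gaps.
7. Reconstruct the surface from ZO-1, divide cell number by its area, and measure distances along it.
8. Compare those distances with random points simulated on the same surface, so that curvature and slice edges affect both equally.

Steady counts cannot exclude a uniform loss before step 4. If you can, compare the density with two-photon imaging of living embryos. Use an uninjected hemisphere, as macrophages sometimes clump in the lumen of an injected ventricle.

If initial coverage is patchy or the recount falls, rework the dissection, fixation, cutting and gel before fitting anything. When both checks pass, fit the model to the embedded-slice coordinates.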